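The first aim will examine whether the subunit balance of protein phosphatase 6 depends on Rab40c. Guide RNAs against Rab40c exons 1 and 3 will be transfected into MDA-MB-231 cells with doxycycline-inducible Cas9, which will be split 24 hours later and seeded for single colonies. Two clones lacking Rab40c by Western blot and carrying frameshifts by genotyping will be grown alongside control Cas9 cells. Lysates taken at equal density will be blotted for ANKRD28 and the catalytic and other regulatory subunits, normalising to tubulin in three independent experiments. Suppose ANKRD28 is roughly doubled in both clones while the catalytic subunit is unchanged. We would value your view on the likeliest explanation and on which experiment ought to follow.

Rab40c has a SOCS box that recruits a Cullin 5 ubiquitin ligase, so its loss should let substrates accumulate. Off-target edits or clonal quirks could also shift a protein, but they would have to produce the same selective doubling in two separate clones, which is much less likely.

The likeliest explanation is that Rab40c promotes ANKRD28 ubiquitylation and degradation, so its loss shifts the balance of subunits without changing catalytic subunit abundance. Next, compare ANKRD28 half-life by cycloheximide chase in control cells, knockouts, and knockouts re-expressing wild-type or SOCS-box-mutant Rab40c. Slower decay in the knockouts, corrected only by wild-type protein, would support that mechanism and confirm the dependence on Rab40c.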